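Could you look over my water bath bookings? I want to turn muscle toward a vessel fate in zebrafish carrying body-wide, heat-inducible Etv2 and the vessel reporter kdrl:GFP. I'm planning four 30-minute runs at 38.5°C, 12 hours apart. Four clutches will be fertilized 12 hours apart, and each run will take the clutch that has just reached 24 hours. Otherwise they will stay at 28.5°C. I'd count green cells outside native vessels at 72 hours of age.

Your bookings are fine. Trouble arises in this line when the same embryos undergo four Etv2 inductions at 12-hour intervals, which abolishes the muscle-to-vessel response seen after one. Your bath runs four times, but it holds a fresh clutch each time. Every embryo therefore gets a single pulse at 24 hours, which is the right treatment for this conversion. Heat each clutch in its slot, put it back at 28.5°C, and count its green cells when it reaches 72 hours.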